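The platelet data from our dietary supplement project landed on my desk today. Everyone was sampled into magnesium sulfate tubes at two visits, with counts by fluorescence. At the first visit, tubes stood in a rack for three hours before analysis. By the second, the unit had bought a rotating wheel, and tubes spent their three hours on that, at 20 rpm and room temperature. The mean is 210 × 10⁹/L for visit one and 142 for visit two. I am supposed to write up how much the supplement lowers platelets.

I should hold the write-up and get fresh counts, because the wheel alone could account for a fall this large. Magnesium sulfate keeps a count nearly unchanged for three hours if the tube stands still. Under constant rotation the platelets clump, and about a third go uncounted, much as in rotated citrate. Fluorescence does not get them back. Simply subtracting one visit from the other would credit the supplement with our change in handling.

I will start by checking each tube's additive, waiting time, agitation and counting channel in the log. Timing matters, since I would expect to lose only about a tenth after one hour on the wheel and a fifth after two. The 1.1 dilution factor is for citrate, so I leave it out.

Next I estimate fresh values as measured / (1 − fraction lost). Visit one stays near 210. Visit two becomes 142 / 0.67, which is also around 210. These people probably have normal counts, and there may be no supplement effect at all.

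My table will keep the measured values, with estimates alongside marked as rough. Individual losses differ too much for this arithmetic to exclude a modest real change. Old films cannot rule out clumping either, if they were scored only for groups of five or more platelets.

Then I will ask for redraws while participants are still on the supplement. We will use the same tube type, keep it upright, invert it only at collection and before counting, and run it promptly.

Evidence for these allowances is narrow, so I will also check our wheel. I will count paired rotated and standing tubes in duplicate at baseline, 15 minutes and hourly, calculating 100 × (later − baseline) / baseline. A holding time passes only if the confidence interval for the typical change fits within ±4.5%.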